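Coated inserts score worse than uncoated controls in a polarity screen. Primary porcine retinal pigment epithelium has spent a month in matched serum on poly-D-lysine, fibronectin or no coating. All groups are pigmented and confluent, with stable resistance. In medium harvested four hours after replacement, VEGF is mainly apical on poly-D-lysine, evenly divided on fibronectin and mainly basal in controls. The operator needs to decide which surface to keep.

**Likely cause:** The short collection may be understating polarity on the coated inserts. Cells with correctly sorted membrane proteins can produce this pattern, for reasons that remain uncertain. Do not discard a coating on these readings.

**Action:** Score every group again by protein localization.

1. Prepare 10 µm frozen cross-sections from fixed, sucrose-protected membranes.
2. Stain nuclei and bestrophin-1, then photograph both cell surfaces at approximately 63×.
3. Obtain each surface's mean brightness by dividing its summed bestrophin-1 fluorescence by its signal area.
4. Divide basolateral brightness by apical brightness, and average this index across donors for each condition.

**Decision:** An index above one indicates correct polarity despite the VEGF pattern. An index at or below one suggests a real polarity problem. Keep the highest-scoring condition, provided it has continuous ZO-1, circumferential actin and few mesenchymal cells. Where donor variation exceeds the differences, select on resistance, morphology and the share of successful cultures.

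**If repeating the ELISA:** Allow about 24 hours and correct for compartment volumes. Coating effects may persist, so the result should only supplement the staining.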